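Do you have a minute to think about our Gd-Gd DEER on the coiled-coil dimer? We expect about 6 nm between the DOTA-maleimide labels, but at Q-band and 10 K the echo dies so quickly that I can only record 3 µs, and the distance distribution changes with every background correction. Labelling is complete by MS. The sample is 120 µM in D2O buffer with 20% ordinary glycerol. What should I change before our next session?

Switch to glycerol-d8 first. Ordinary glycerol at 20% puts plenty of protons back into your solvent, and they are probably killing the echo. Also dilute to about 25 to 50 µM dimer, provided it stays associated, to flatten the background.

At 6 nm, one dipolar period takes about 4 µs, so your 3 µs trace cannot separate signal from background. Aim for 8 to 10 µs, staying near 10 K.

Compare two-pulse echo decays before committing to an overnight run. If deuteration barely helps, suspect clustering on freezing, and try 30 to 40% glycerol-d8 with rapid freezing. Bring that as a second tube. If the echo still dies early, the protein's own protons are the likely limit, and deuterating it is the next step.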